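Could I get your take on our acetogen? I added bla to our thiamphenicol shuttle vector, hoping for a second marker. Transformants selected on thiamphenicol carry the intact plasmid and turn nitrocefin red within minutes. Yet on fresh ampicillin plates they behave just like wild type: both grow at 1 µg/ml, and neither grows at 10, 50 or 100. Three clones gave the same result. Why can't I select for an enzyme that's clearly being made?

You may still be able to. A β-lactamase can fail on ampicillin agar yet protect in broth or on carbenicillin, and your jump from 1 to 10 µg/ml could hide a narrow window. This may not hold in your species, so titrate both drugs against wild type, on agar and in broth, at 1, 2.5, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Dense patches overstate resistance, so confirm any window with fresh transformants beside a no-DNA control.

Otherwise, the enzyme may not be where it can protect the cell. A Gram-positive acetogen has no outer membrane to retain it or slow ampicillin entry, and E. coli Bla may be poorly exported. Even a few lysed cells turn nitrocefin red, so compare supernatant, washed cells and lysate. Mostly lysate activity suggests poor export, which a native signal peptide might improve. Mostly supernatant activity suggests it diffuses away, leaving single cells unprotected.

If neither drug selects cleanly, I'd switch to ermB, which works in many acetogens. Start around 5 µg/ml clarithromycin, which tolerates acidic media better than erythromycin, after confirming that this stops wild type. If you want two plasmids together, give them compatible replicons.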